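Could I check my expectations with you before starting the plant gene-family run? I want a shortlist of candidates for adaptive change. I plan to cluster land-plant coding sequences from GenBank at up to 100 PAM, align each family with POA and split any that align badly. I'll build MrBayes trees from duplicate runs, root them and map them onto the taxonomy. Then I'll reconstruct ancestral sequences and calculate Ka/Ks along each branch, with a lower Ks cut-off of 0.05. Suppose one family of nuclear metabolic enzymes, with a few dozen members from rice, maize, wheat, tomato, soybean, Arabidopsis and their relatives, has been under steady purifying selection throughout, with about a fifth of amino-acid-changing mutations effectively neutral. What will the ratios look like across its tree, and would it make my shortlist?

Ka/Ks compares amino-acid-changing substitutions per available site with synonymous ones, which serve as the roughly neutral clock. If a fifth of replacement mutations are neutral and selection removes the rest, the ratio settles near 0.2, however fast a lineage evolves.

Individual branches will scatter, the shortest ones most, so could one cross 1 by chance? Take an enzyme of 400 codons, with roughly 300 synonymous and 900 non-synonymous sites. At your Ks cut-off of 0.05, you would expect about 15 synonymous changes and 9 replacements. Reaching 1 would take about 45 replacements, which is far beyond ordinary sampling noise, even over several dozen branches. The deep branches between grasses and eudicots will be less precise as synonymous sites approach saturation, but Ks would have to be underestimated about fivefold to bring them to 1.

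So expect ratios around 0.2 across the tree, mostly between roughly 0.1 and 0.4, with some very short branches dropped by the cut-off. The family would not make your shortlist.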